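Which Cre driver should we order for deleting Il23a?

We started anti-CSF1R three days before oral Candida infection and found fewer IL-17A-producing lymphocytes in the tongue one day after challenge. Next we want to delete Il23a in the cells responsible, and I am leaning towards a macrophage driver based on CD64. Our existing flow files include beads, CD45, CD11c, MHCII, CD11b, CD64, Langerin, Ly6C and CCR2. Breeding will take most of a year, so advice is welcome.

Your leading candidate is the Langerin⁺ dendritic cell, which points to a Langerin-directed driver. In the acutely infected tongue, a few days of anti-CSF1R largely eliminates these cells but leaves roughly normal numbers of Langerin⁻ macrophage-like cells. CD64 cannot distinguish them, because the Langerin⁺ cells are CD64-high despite expressing the dendritic cell factor Zbtb46.

Reanalyse your files before ordering, as the evidence behind this pattern is narrow. Plot Langerin against CD11b within live CD45⁺CD11c⁺MHCII⁺ events and convert all four quadrants to absolute counts. Tally Ly6C⁺CCR2⁺ recruits separately so they cannot hide missing residents. Compare against infected isotype controls, since infection also shifts these populations. If Langerin⁺ events are scarce even in controls, stain epithelial sheets, because your digest may have missed them.

If the loss is confined to Langerin⁺ cells, target them and verify recombination in each tongue subset. They supply IL-1β and IL-6 as well as IL-23, so deleting Il23a may reproduce only part of the phenotype. The antibody might also have changed how surviving cells function.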